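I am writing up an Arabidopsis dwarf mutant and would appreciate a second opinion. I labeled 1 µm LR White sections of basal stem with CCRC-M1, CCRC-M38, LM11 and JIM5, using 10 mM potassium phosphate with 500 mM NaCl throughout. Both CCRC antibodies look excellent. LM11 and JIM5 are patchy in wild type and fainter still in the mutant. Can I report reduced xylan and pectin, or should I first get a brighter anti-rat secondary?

Test the salt concentration before doing either. Your buffer suits CCRC antibodies, but LM and JIM antibodies can bind unreliably in it, probably because salt weakens their hold on the glycan. Since they are rat antibodies and the CCRC series is mouse, the result can look just like a bad secondary. Your wild type cannot resolve this, because it also saw only high salt.

1. Make 10 mM potassium phosphate, pH 7.2, in two versions, one with 5.84 g/L NaCl (100 mM) and one with 29.2 g/L (500 mM).
2. Cut replicate adjacent sections of both genotypes and divide them between the buffers on separate slides. Give each buffer known positive tissue and a no-primary control, since background may rise with less salt.
3. Block and apply LM11 or JIM5 as before. Using the assigned buffer here is a reasonable precaution.
4. Use the assigned buffer for every wash and for diluting the anti-rat secondary. This is the essential change, as the primary has to stay bound through all of these steps.
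5. Hold antibody lots, dilutions, incubation times and exposure constant.

If specific labeling improves at 100 mM, repeat the genotype comparison there and set the old LM11 and JIM5 images aside. If the positive tissue is weak in both buffers, examine the secondary and primaries. If it is bright at 100 mM while the mutant remains faint, you can report fewer accessible epitopes. Masking, substitution or esterification could produce that without any loss of polymer.

Continue running the CCRC slides at 500 mM, use one buffer per antibody across genotypes, and state the buffers in your methods.

Support for this adjustment is one laboratory's practical experience. Some antibodies may tolerate high salt, and 100 mM has not been optimized, so judge LM11 and JIM5 individually.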